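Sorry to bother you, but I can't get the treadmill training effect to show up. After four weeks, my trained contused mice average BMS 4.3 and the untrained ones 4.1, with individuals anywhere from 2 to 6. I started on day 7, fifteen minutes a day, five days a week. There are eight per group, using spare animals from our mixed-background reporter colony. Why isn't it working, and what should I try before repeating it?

Most likely, variability is swamping any effect. With scores from 2 to 6, your SD is probably around 1.3, so eight per group can reliably detect only about two BMS points. Training effects are often a point or less, so this result is inconclusive.

Uneven injuries are my first suspect. Plot final scores against impact force, displacement, day 7 BMS and spared white matter. If these track the outcome, tighten clamping and impact alignment, preset exclusions, and randomise within matched day 7 scores. Reanalysing with that score as a covariate may help now.

The mixed background is next, since strains recover differently. Look for clustering by litter, sex or age, and repeat in age-matched C57BL/6 mice. Detecting one point takes about 28 per group at your current spread, or 12 if you get the SD down to 0.8.

The training may also be too light, especially for mice that drag their hindlimbs and get little stepping practice. Watch a session, add weight support where needed, and try two 15 to 20 minute sessions daily for six to eight weeks. Starting on day 7 is reasonable.

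Finally, BMS can miss better stepping quality, so add the subscore and ladder or gait analysis. Pilot the injury consistency first, and if a tighter study still shows nothing, consider voluntary wheel running.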